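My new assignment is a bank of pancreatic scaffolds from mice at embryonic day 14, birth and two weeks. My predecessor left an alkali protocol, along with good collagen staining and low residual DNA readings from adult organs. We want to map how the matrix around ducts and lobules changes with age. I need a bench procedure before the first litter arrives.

I must crosslink the freshly dissected organs before anything disrupts their cells. That means 5 minutes at room temperature in the carbodiimide EDC, using its hydrochloride at 5 mM (0.96 mg/mL) in 0.1 M MES, pH 4.7. I will dissolve it just before use and keep out Tris and EDTA, which compete in the reaction.

If I merely eased off the alkali, the youngest scaffolds would still cave in, and I might mistake that damage for development. Their matrix is probably too weak to stand alone. EDC ties carboxyls to amines while the cells still hold everything in position. It is thought not to enter intact cells, whereas formaldehyde would fix the very contents I want out.

Next comes acetone, replaced midway, for 30 minutes for embryos or 2 hours for newborns. I will then use 10 mM NaOH and stop at complete transparency, around 8 or 20 minutes respectively. DNase I follows, about 500 U at 37°C, for 30 minutes or 2 hours. I will keep everything agitated and rinse well in ultrapure water after each of these four treatments. Finally, the scaffolds get three days in PBS with penicillin and streptomycin and 4 hours in medium.

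The two-week glands should depend less on crosslinking, and I will have to work out their extraction times. Since support for this approach comes from qualitative imaging, I want native and no-EDC controls at every age. Sections and whole mounts should show open ducts and acini, bounded by unbroken laminin and collagen IV. Nuclei, cytoplasm and E-cadherin should be gone. If E-cadherin lingers only with EDC, I will reduce the treatment.

I should also note in the bank records that most sulfated glycosaminoglycans will be lost and that any change in stiffness is unknown.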